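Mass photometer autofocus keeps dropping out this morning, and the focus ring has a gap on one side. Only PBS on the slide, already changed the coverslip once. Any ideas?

A gap in the ring usually means an air bubble in the immersion oil, which can survive a coverslip change. Lift the coverslip, clean the objective with lens tissue and isopropanol, let it dry, and add one fresh drop of oil. Lower a clean coverslip slowly, then check that the ring is complete before refocusing.

If the gap remains, move the stage a little and watch it:

- If it changes, suspect another bubble, dirt or the gasket edge. Centre on a fresh well with 15 to 20 µL of PBS and check that the coverslip and magnets sit flat.
- If it stays put, suspect dried oil on the objective and clean it again.

If the same gap survives that and a restart, send the manufacturer a ring screenshot, as the alignment may need attention.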